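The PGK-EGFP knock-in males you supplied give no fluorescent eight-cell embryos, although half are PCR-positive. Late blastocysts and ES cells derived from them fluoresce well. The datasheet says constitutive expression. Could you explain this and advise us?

Your results most likely reflect late onset of expression at this locus. A knocked-in PGK cassette can stay weak until the embryo strongly transcribes the host gene, which for some genes is the blastocyst stage. Preimplantation RNA-seq data will show whether this gene fits. The PCR shows normal transmission, and the blastocysts and ES cells show that the reporter works. Sperm contribute essentially no EGFP, so embryos must make their own. "Constitutive" does not guarantee fluorescence at every stage, and our datasheet should make that clear.

We recommend scoring expanded blastocysts at E4.0 to E4.5 beside wild-type controls, and confirming about 20 calls by PCR. Please keep dark eight-cell embryos, as about half will be carriers.

If you need carriers earlier, use blastomere biopsy and PCR, or homozygous sires if the line permits. Carrier mothers may give earlier fluorescence, but EGFP stored in the egg can also label noncarriers.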